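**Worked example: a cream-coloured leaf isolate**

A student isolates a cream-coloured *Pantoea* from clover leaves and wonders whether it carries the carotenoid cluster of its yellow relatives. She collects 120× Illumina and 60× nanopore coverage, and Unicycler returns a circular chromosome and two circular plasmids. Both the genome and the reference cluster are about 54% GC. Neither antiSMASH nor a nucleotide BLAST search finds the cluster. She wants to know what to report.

She can report that the cluster was not detected in her Unicycler assembly, and proceed on the ordinary reading that the isolate lacks it.

Unicycler builds its graph from short reads, so it can omit whole clusters when extreme GC content leaves them poorly represented. Laboratories differ in how much loss they see, so a strain above 70% GC would need checking against an independent long-read assembly. Here, however, both genome and target are near 54%, which Illumina libraries cover well. GC bias gives her no reason to reassemble.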